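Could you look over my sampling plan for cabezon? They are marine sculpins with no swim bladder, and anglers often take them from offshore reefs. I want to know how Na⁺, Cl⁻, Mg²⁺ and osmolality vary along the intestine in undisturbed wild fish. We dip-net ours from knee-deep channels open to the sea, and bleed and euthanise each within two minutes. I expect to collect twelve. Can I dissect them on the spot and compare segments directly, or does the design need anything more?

Seawater contains more NaCl and less Mg²⁺ than a marine fish's intestinal fluid, so any that is forced into the front of the gut can pass for an absorption gradient. That probably happens when fish are dragged up from a few hundred metres, with or without a swim bladder. Resting values then have to come from animals that have recovered at habitat temperature.

Your fish are lifted by net from knee-deep water. They undergo no such tow, so go ahead and dissect on the spot. Weeks of holding would only replace the wild conditions you want to describe with captive ones.

1. Record temperature and salinity at each channel, and keep a water sample so that you know what the fish were drinking.
2. Net each fish without a long chase, draw blood and euthanise it. Note the elapsed time, and keep it as short as you planned.
3. Open the body cavity and tie off the anterior, middle and posterior intestine before moving it. Use the same landmarks each time.
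4. Blot the outside, drain each segment into its own capped tube, and record any food. Wild fish will differ in how recently they have eaten.
5. Centrifuge promptly to separate plasma and remove gut solids. Keep the samples cold and sealed against evaporation.
6. Measure the three ions and osmolality, mixing segments and individuals across assay runs. As routine quality control, compare gut osmolality with the same fish's plasma, which it should roughly match.
7. Fit each variable with segment as a fixed effect and fish as a random effect. Report segment means and their differences with confidence intervals, and see whether fish containing food stand apart.

If a gradient appears, you can report it as a feature of wild cabezon at your site, in the feeding state you recorded.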